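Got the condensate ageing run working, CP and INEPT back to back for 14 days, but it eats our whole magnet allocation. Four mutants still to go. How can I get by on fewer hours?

Age the samples outside the magnet and put them in only for short measurements. Keep each sealed rotor in an incubator at the actual sample temperature of your first run, including spinning heating, and measure on roughly days 0, 1, 2, 4, 7, 10 and 14. Start straight after packing, since solid can form within hours. At two to three hours per visit, all four mutants need 56 to 84 hours in total.

First, thin your existing dataset to those points and refit it, treating CP and INEPT separately. If the rates hold, the schedule is adequate, though faster mutants will need extra points on the first day. INEPT can rise even after CP plateaus, probably because the remaining liquid protein tumbles faster. Not all condensates do this, so check both curves before dropping late points. Stick to 1D spectra and save the 2Ds for the endpoint.

At each visit, weigh the rotor, let it equilibrate for 15 minutes, retune and check the pulses. Run a reference rotor too, so that you can compare intensities between sessions.

Spinning can itself alter ageing, so repeat your original sample on the new schedule as the control, which adds about 20 hours. If you can't get frequent short slots, start separate rotors on staggered dates and measure them in one block, at the cost of more protein and some packing scatter. If the mutants' timescales are unknown, screen unlabelled material by ThT or FRAP first to place the NMR points where the change happens.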